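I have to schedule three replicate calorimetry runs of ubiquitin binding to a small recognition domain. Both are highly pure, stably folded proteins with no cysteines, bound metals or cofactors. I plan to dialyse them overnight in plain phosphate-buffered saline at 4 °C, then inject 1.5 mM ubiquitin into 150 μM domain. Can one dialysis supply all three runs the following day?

A concentrated stock will wait all night, and the last replicate will wait longest. If something in it keeps reacting, I'll be measuring progressively less intact protein. Oxyhaemoglobin comes to mind, because at this concentration and with this handling it can lose its binding signal altogether unless a reductant is included.

But the probable culprit there is oxygen-carrying haem, which generates superoxide and peroxide right beside the protein. That route needs a built-in source of oxidants, and high concentration alone doesn't provide one. Neither of my proteins has haem or any other redox centre, and there are no thiols to keep reduced.

I'll do a single dialysis in plain buffer and book the three runs back to back, with the usual ubiquitin-into-dialysate blank.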